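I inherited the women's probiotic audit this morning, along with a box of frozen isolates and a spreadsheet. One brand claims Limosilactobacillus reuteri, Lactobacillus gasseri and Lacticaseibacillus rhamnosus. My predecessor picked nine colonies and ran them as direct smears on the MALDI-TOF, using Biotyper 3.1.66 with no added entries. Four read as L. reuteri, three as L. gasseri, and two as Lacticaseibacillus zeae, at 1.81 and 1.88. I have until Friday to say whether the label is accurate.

My first impulse is to call those two L. casei and mark L. rhamnosus missing. L. casei is the nearest relative of L. zeae and has a single reference spectrum, while L. rhamnosus had thirteen chances to match. But having many entries doesn't guarantee a match to them. For supplement colonies run this way, L. zeae between 1.7 and 2.0 usually turns out to be L. rhamnosus. I could be failing a brand over a species that is sitting in my freezer.

Similar protein profiles, uneven smears or commercial strains missing from the library might explain it, though the cause is unproven.

I'll start by pulling the full rankings. A close contest between L. casei and L. zeae at around 2.2 would tilt me toward L. casei, but my scores are far below that. I'll regrow both isolates and respot with 70% formic acid in case the spectra improve.

The test that matters most is L. rhamnosus PCR, so that gets run before any other assay. I need primers known not to amplify L. zeae or L. casei, an L. rhamnosus positive control, and negative controls of L. zeae, L. casei and L. paracasei.

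If it's negative and the DNA is amplifiable, I'll move to L. casei and L. paracasei assays, then sequence housekeeping genes or the genome. If it's positive, I still want independent confirmation before editing the spreadsheet, since I'm leaning on one lab's observations. I can use 16S to support L. rhamnosus, though it won't reliably distinguish L. casei from L. zeae. The label already agrees with my expectation.

Should neither isolate be L. rhamnosus, nine colonies won't prove absence. A 95% chance of finding a species at colony fraction p takes ln(0.05)/ln(1−p) random picks, or 59 at 5%. I'd also test pooled plate growth and the product itself by PCR. A signal from the product alone would suggest rare or nonculturable cells.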